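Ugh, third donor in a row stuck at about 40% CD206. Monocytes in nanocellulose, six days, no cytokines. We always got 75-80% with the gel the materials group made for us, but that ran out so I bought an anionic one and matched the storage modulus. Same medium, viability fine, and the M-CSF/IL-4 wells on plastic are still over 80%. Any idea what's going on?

The new gel's surface chemistry is the likeliest cause. Commercial anionic nanocellulose is usually carboxylated, and I suspect your old gel was phosphorylated. Without cytokines, phosphate groups can make about twice as many cells CD206-positive as carboxylates at similar stiffness and substitution, while sulfated and native gels induce little. Your plastic controls largely clear the donors and antibody.

1. Ask the materials group and supplier for each gel's surface group, charge and concentration. If the old one was phosphorylated, get more, at about 0.5% solids and 0.8 mmol/g phosphate. Keep dilution minimal by mixing one volume of 10× PBS into 19 of gel, then one of concentrated cells into 20 of that. The mechanism is unclear and supplies may differ, so test each batch.
2. Solids content may differ at the same modulus, changing how cells move and cluster. Compare their appearance with old images and, if the chemistries match, try half and 1.5 times your current concentration.
3. Recovery may be biased, since cellulase digests modified celluloses at different rates. Compare yields, look for trapped cells and put your IL-4 controls through the same digestion.
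4. Either gel could contain endotoxin or other active residues. Test any scrapings of the old one too, using a recombinant factor C assay because glucans interfere with standard LAL.

To separate these quickly, split one donor between phosphorylated gel, your bought gel and bought gel with M-CSF/IL-4. If phosphorylated restores 75 to 80%, switch. If only cytokines do, recovery is probably fine and the cue is missing.

Meanwhile, 50 ng/mL M-CSF plus 20 ng/mL IL-4 should get you positive cells, though they won't support a claim of material-driven polarisation.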